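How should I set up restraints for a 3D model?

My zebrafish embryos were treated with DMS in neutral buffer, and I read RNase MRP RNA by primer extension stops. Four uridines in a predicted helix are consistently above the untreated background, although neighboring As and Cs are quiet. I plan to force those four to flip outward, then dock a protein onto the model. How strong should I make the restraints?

Leave those four unrestrained for now. Embryonic RNA can contain pseudouridine, which looks like U in sequence data and may give stronger DMS stops. Forcing flips could create a docking surface that doesn't exist.

Model from A and C, but keep the uridine signals in your reported data. Experience with this effect is uneven, so check directly: react unprobed embryo RNA with CMCT, reverse with alkali, and compare primer extension against a CMCT-free sample. Surviving CMCT-specific stops support pseudouridine. A negative result leaves unusual local geometry plausible, without establishing a flip.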